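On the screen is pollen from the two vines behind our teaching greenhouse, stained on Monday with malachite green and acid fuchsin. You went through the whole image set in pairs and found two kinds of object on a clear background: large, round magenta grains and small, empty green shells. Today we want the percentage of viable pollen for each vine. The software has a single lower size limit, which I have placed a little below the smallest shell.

The green channel sees stained cytoplasm, while the red channel sees all grains. Some vines produce pollen with little stained bubbles attached, and those swell the green count alone. For such vines, you would move the green size limit up to just under the smallest viable grain, leaving red low.

But what did you find? You found only round grains and empty shells, so there is nothing extra to exclude. Our single limit is right. Add up each vine's counts, divide green by red, and multiply by one hundred.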